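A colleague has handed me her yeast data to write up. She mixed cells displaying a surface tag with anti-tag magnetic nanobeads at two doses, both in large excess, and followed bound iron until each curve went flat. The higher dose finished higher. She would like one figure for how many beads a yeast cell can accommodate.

The plateau moves with dose, which a full surface wouldn't allow. Perhaps only a minority of beads bind well and those ran out, so even her higher value might be just half the capacity. I'll incubate for 30 minutes at 4°C, pellet, discard the supernatant and add fresh beads, repeating until washed samples show no further gain. That final load is the figure to report. I don't know that this carries over to yeast, so I'll include untagged cells and a single incubation matched for total dose and time.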